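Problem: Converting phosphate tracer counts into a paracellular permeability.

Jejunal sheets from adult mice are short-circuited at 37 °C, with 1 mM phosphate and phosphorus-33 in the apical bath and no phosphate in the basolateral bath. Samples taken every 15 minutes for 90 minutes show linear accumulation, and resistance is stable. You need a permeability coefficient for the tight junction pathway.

Do not simply divide this flux by 1 mM. NaPi-IIb is scarce in jejunum and has a Km near 50 µM, but saturation only puts a ceiling on its output, and diffusion may fall below that ceiling. Neither clamping nor linear accumulation rules out a carrier.

1. Measure the opposite direction, which is the essential control. In matched sheets, put phosphate and tracer basolaterally and leave the apical bath phosphate-free. Compare this flux, Jba, with your absorptive flux, Jab. Passive movement should make them equal.

2. If Jab is larger, take Jab − Jba as active flux and calculate P ≈ Jba/C, where C is donor concentration. Using Jab inflates P by Jab/Jba, more than twofold when active transport dominates. Without Jba, report only apparent total permeability.

3. Use about 0.1 mM to study the carrier and about 70 mM to study diffusion. Ringer at pH 6 suits both and limits calcium phosphate precipitation.

4. Adjust these concentrations with Jab = Vmax·C/(Km + C) + P·C, approximating Vmax by the difference in step 2. Well above Km, the routes are equal near Vmax/P, and an active share below 10% requires about nine times that concentration. Confirm symmetry there with a confidence interval on Jab/Jba.

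5. Cross-check with dilution potentials. Perfuse low-NaCl and then high-phosphate solution on each side in turn. Correct for liquid junction potentials, obtain permeability ratios from the Goldman–Hodgkin–Katz equation, and convert them to absolute values using resistance.

6. Verify that you can detect active transport. Ileal flux should exceed jejunal flux at 0.1 mM.

Directional evidence is limited, so repeat the comparison for each segment, species and pH. Secretion and edge damage inflate Jba, and implicating NaPi-IIb requires inhibition or knockout. Because 70 mM exceeds luminal levels and can create osmotic and electrical gradients, it cannot reveal the passive share in vivo.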